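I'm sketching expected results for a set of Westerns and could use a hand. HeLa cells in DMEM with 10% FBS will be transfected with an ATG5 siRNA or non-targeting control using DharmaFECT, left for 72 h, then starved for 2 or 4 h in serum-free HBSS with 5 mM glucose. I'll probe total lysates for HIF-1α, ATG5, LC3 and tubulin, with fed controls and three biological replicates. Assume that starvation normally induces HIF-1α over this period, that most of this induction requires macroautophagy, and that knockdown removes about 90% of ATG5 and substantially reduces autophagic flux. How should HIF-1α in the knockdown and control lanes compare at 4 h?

Lipid siRNA delivery and buffer starvation were worked out largely in adherent, readily transfected cell lines. They rely on cells taking up the RNA, turning over the existing protein and staying attached long enough to mount an autophagic response. HeLa cells have those properties, provided your HBSS contains calcium and magnesium. Residual ATG5 can sometimes sustain autophagy, but you have specified that flux falls substantially.

A single siRNA could also silence another transcript that affects HIF-1α. To erase the expected difference, that effect would have to raise HIF-1α enough to replace the lost autophagy-dependent induction. Nothing here suggests such a coincidence. A second siRNA or a rescue would strengthen the eventual attribution to ATG5, but the prediction doesn't depend on it.

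Routine Western harvesting also assumes that the protein survives handling, whereas HIF-1α turns over within minutes in oxygenated cells. Slow harvesting could weaken the bands, although it would have to differ systematically between groups to reverse their order. Rapid lysis directly in SDS buffer keeps that loss small and recovers the nuclear pool.

At 4 h, expect HIF-1α to be clearly weaker in the ATG5 knockdown than in the non-targeting control. The control should rise above its fed baseline, while the knockdown should show a blunted rise, probably remaining somewhat above its own fed level because some autophagy and some autophagy-independent induction persist. The reduction need not match the 90% loss of ATG5. Alongside this, the ATG5 band, mostly the ATG12–ATG5 conjugate near 55 kDa, should be faint in the knockdown, with less LC3-II relative to LC3-I and similar tubulin.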